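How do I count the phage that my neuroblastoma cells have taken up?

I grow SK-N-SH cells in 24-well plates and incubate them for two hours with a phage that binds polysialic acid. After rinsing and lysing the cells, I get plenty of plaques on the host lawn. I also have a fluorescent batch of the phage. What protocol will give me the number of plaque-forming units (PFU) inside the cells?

Most people would reach for an acid glycine wash, but it can injure these cells while leaving phage attached. Proteases only partly inactivate the tough particles. Leftovers matter: if surface phage outnumbers internal phage a hundredfold, missing just 1% doubles your answer.

Displace the phage with soluble polysialic acid instead. An excess fills its binding sites, so you can rinse it away without having to kill it.

1. Prepare matched wells for lysed and unlysed samples in every assay. After uptake, wash twice with medium.
2. Add medium containing 1 mg/mL polysialic acid (colominic acid sodium salt) for five minutes at 37 °C in 5% CO₂. Do this three times, with fresh solution each time.
3. Wash five times with PBS. Fix any microscopy wells in 4% paraformaldehyde.
4. Briefly trypsinize the rest, spin in tubes at 400 × g for four minutes, and wash twice with PBS.
5. Lyse one set in 0.5 mL of 2% sodium deoxycholate, 10 mM Tris-HCl and 2 mM EDTA, pH 8.0, for an hour at room temperature. Vortex for ten seconds before and after. Handle the other set identically, omitting lysis.
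6. Titer both. Internalized PFU = lysed PFU − unlysed PFU.

Trust the difference only if the unlysed titer is a small fraction of the lysed one. Otherwise, add more competitor or more rounds.

The evidence for this is narrow, so check your own system. Your fluorescent phage should vanish from the surface but remain in vesicles, cells loaded at 4 °C should strip to background, and free phage should survive an hour in the lysis buffer.

Uptake may continue during the fifteen warm minutes, which matters for very short exposures. At late times, plaques underestimate cumulative entry because some phage has been inactivated inside the cells.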